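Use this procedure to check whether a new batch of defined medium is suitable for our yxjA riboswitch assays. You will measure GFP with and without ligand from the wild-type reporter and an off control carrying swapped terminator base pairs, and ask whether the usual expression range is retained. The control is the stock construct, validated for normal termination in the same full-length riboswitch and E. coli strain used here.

Swapping several terminator pairs can impair termination despite intact pairing, so untested designs are built up one swap at a time. This exact terminator already works in this riboswitch and host, so use it directly.

1. Grow replicates of both reporters in old and new medium, with and without ligand, to compare batches side by side.

2. Subtract background and normalize to culture density, to allow for differences in growth.

3. Compare wild-type repression and the control's baseline, since these define the assay range. If the batches agree within your usual scatter, accept the new medium.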